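Sequencing the bacteria in fish-tank water is meant to reveal disturbance by antibiotics. Yet the community can resemble that of untreated tanks soon after dosing stops, probably because water changes carry off both drug and bacteria. A late sample then looks ordinary, although the bacteria on the fish's skin remain altered.

Microbiologists meet something similar when they count infectious Anaplasma by the compartments it forms in cultured cells. These begin emptying before a next-day count, so the total comes out too low. The cure is a drug that halts release, added once the compartments are visible.

In both cases the evidence is disappearing while the experimenter waits. Please bear this in mind when booking our insect rooms.

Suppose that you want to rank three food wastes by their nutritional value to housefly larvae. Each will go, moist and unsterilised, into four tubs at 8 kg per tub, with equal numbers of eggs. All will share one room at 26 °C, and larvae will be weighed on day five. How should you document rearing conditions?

A check on weighing day would describe only the finish, and whatever had come and gone would leave it looking normal. Here the passing event could be heat from the decomposing waste. The cooled tub would correspond to the tank water, and the larvae to the fish skin, possibly still affected. Overheating could push a good feed down your ranking, while mild warming could lift a poor one. Unlike the compartments, heat can't be held in place for later measurement.

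Black soldier fly substrates in one room can differ by more than 20 °C mid-trial and still agree at harvest. For housefly tubs this is a suspicion, so check it. Measure every tub's core at least daily from setup, noting edge temperatures and where larvae gather. Similar curves would ease the concern. If they diverge, report your ranking as the combined effect of each feed and the conditions it generated.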